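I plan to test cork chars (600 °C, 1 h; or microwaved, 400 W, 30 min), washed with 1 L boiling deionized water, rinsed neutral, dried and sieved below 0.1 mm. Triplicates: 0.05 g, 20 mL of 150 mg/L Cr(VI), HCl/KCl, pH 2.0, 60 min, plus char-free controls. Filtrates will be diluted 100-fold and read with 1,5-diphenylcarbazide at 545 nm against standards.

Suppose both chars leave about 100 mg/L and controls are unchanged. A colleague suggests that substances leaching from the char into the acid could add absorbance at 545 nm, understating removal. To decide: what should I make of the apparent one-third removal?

Your colleague's mechanism is possible, since acid can release material that water washing leaves behind, particularly if the microwaved char is incompletely carbonised. The dilution makes it very unlikely to matter, though. Your diluted filtrate contains about 1 mg/L Cr(VI), giving an absorbance of roughly 0.8 in a 1 cm cell. To inflate the residual by even 10 mg/L, leachate would have to contribute 0.08 after dilution, or about 8 before it. That would be a nearly opaque filtrate, which is implausible from 0.05 g of washed char in 20 mL. A faint tint would be negligible.

A separate consideration is what removal means. At pH 2, char can reduce Cr(VI) to Cr(III), which diphenylcarbazide does not detect and which may remain dissolved. That still counts as Cr(VI) removal, but you would need total chromium measurements to claim it was all adsorbed.

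I would accept the one-third removal. The unchanged controls attribute the loss to the chars, and a fall of 50 mg/L corresponds to about 20 mg of Cr(VI) removed per gram for each char in 60 minutes under these conditions.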